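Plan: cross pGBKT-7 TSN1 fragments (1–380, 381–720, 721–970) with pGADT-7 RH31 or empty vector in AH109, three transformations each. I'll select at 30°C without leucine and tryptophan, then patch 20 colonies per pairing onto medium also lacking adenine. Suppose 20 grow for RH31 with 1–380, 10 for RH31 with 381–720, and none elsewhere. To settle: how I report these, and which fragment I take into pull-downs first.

A yeast cell on the first plate needs only to keep both plasmids, since adenine is supplied. After patching, it can divide briefly on stored adenine, but sustained growth requires the ADE2 reporter. Carryover could thus give a faint film, but it would affect the controls too, and these stay blank.

The cell would also grow if either fusion activated ADE2 alone. However, every TSN1 fragment fails with empty prey vector, which excludes appreciable bait autoactivation. RH31 fails with 721–970, so it does not activate the reporter generally. Autoactivation therefore does not explain the pattern.

Each colony also inherits its own plasmid copy numbers and fusion levels. A pairing near the growth threshold can consequently succeed in some colonies and fail in others. Rare reporter-activating mutations would hardly account for half the colonies with none in the controls, provided the positives are spread across the transformations. The 10 of 20 result most likely reflects a weaker reporter signal, although it cannot be read as half the affinity.

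The results should be reported as adenine-independent growth with RH31 in 20/20 colonies for 1–380, 10/20 for 381–720 and 0/20 for 721–970, with 0/20 for each empty-vector control, giving the counts per transformation and the scoring day. These indicate a consistent two-hybrid interaction, a weaker or less consistent one, and no detected interaction, respectively. Fragment 1–380 should go into pull-downs first, followed by 381–720.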